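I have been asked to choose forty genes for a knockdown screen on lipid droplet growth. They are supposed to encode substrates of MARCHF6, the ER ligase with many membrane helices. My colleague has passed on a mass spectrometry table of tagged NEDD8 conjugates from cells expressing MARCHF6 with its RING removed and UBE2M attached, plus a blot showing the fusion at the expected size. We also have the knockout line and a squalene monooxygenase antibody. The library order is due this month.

Before ranking anything, I need evidence that this fusion transfers NEDD8. I will compare it with unfused MARCHF6 in the knockout line, looking for both more total conjugates and modification of squalene monooxygenase, a known substrate. The expression blot answers neither question. A fusion retaining all those helices could be nearly silent, and I would then be ordering forty genes' worth of background.

To avoid losing weeks, I will simultaneously clone two RING-free alternatives: the smallest plausible cytosolic binding segment, and that segment with its neighboring region. My instinct is to dismiss them because the benchmark is membrane-bound, but soluble pieces can reach such proteins, as AMFR's CUE domain does. That precedent is narrow, and fragments could lose contacts made in the bilayer, so all three face the same tests.

If the original passes, I can use the table. Otherwise I will repeat the proteomics with whichever constructs pass, ideally two. Then I will check for known partners and test leading candidates against intact MARCHF6. The order can wait for that.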